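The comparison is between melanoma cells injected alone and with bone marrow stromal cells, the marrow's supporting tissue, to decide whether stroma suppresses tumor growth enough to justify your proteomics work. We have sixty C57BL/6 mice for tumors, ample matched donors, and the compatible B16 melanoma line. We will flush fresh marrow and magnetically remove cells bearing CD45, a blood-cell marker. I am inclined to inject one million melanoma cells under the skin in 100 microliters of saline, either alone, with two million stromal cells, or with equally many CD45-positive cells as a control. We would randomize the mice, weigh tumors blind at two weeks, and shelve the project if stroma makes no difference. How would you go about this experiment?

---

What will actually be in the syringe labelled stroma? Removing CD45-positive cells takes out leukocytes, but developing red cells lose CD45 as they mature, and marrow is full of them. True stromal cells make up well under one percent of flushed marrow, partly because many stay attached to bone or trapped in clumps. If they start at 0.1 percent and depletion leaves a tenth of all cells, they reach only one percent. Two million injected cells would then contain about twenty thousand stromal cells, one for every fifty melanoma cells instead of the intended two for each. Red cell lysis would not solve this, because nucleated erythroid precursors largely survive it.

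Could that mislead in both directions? A positive result might come from erythroid cells, so the active population would need identifying. A negative result is harder to interpret, because only one dose stands between this project and the shelf. Low purity tempts me to add more cells, but must more mean stronger suppression? The design offers no way to work that out. Experimental findings with this fresh fraction indicate that the reverse can happen, with suppression appearing near one depleted cell per ten melanoma cells and fading away by two per one. Support is limited and differs between laboratories, which makes a low-dose arm the necessary check.

Give every mouse one million B16 cells, and assign twelve each to zero, one hundred thousand, one million or two million fresh CD45-negative cells. Give the last twelve one hundred thousand CD45-positive cells, matching the low dose as the main comparison. Keep the randomization and blind weighing, and profile the inoculum by flow cytometry so that any active fraction can be traced before proteomics. Suppression is far from assured, but consider shelving only if the whole range fails.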